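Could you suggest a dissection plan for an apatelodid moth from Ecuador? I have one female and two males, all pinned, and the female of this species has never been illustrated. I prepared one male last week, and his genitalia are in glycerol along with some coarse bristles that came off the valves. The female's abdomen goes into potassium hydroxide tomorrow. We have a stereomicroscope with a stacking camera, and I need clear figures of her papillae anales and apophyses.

Photograph her terminalia while they are still retracted, before you brush, squeeze or flush anything. In Mimallonidae, pouches beside the papillae anales can hold loose setae that apparently come from the male, and extension alone can expel most of them. The evidence is thin and may not apply to your family, but your male sheds bristles and you have no spare female.

1. Start with the males. Photograph thick, loose setae at the valve bases, in membranous pockets and in that glycerol, handling them as little as possible.
2. After maceration, ease her abdomen into clean water or dilute ethanol. Use separate dishes and tools for each sex so that you cannot introduce male bristles yourself.
3. Take submerged, focus-stacked ventral and dorsal photographs, removing only scales that block the view. Make them fit to publish, because you cannot restore this state.
4. Note where any pouches lie and how full they are, stating whether left means hers or the image's.
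5. While the segments are soft, extend them slowly under the microscope with rearward brush strokes. Save whatever emerges in labeled microvials, one per side.
6. Repeat both views to show how the pouches relate to the apophyses posteriores, and compare the two sets for losses. If you have found no pouches or lodged material, finish routinely.
7. Otherwise, clean carefully around any sacs on the apophyses, stain lightly and take your final figures. Store her in glycerol with the saved contents, and publish both states if they differ.
8. Compare the recovered setae with the males' and her own in length, thickness and shape. Look for sockets that would suggest they grew in place.

Describe the pouches separately from their contents, checking the walls of both before calling them asymmetrical. A match would suggest transfer during mating, but would not establish function, number of matings or conspecificity. Empty pouches would not show that she was unmated.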